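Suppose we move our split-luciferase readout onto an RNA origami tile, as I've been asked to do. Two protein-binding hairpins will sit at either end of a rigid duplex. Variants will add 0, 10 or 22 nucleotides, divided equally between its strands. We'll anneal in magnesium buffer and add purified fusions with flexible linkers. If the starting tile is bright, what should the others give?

The attachment points ride on something like a screw thread. Moving one further away also turns it, and it faces its original direction only after a complete revolution.

My additions amount to 5 and 11 base pairs, about 165 and 363 degrees. Had I treated nucleotides as steps, I'd have called both aligned and blamed a dark +10 tile on failed assembly.

A rigid two-hairpin junction goes dark at around 8 added nucleotides, flexible linkers notwithstanding, and regains some light at around 18. Half and full turns are the probable reason, but the evidence comes from one scaffold family. I therefore only suspect that +10 will be darkest and +22 intermediate.

To find out, I'll fill in the even lengths through +24, check folding, and compare equal tile concentrations. A rebound would support phase, while a steady decline would favour distance.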